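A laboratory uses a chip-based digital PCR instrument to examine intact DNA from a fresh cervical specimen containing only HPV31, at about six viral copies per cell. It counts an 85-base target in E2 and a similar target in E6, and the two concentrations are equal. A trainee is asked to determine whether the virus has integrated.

Do equal counts establish that the virus is episomal?

No. However precisely molecules are counted, a break outside the amplicon leaves its signal unchanged.

What should the trainee measure?

The trainee should tile E1 through L1, including the late genes, with five 1–2 kb amplicons and minimal gaps, adding a similarly long E6/E7 reference. Intact controls must confirm that such long products work on this instrument.

How is integration recognized?

Divide each tile's count by the reference and take the minimum. Any tile below the intact controls' range suggests integration.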